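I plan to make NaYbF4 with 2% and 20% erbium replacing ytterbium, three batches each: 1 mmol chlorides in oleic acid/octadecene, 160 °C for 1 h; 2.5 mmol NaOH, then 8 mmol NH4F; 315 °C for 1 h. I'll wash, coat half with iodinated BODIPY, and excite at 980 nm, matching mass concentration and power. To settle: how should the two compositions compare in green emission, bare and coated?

Let's follow the erbium first. Both chlorides become oleates and precipitate with excess fluoride, so the crystals should roughly retain the feed ratio. Washing removes salts and free oleate, and equal masses contain nearly equal numbers of lanthanide ions.

Could composition change the crystals enough to mislead us? Phase and size strongly affect upconversion, but erbium and ytterbium differ in radius by only about 2%, and we replace just 18% of the sites. An hour at 315 °C should favour the hexagonal phase in both. Modest size shifts are plausible, but reversing the ranking would probably require a phase change or a large size difference, which diffraction and microscopy would readily show.

Now we follow the energy. Ytterbium falls from 98% to 80%, slightly reducing absorption. Excitation then migrates to erbium or is lost at the surface. Tenfold more erbium provides more emitters, but divides the excitation among them and brings them close enough for strong cross-relaxation, which drains the green levels. Without a shell, migration between erbium ions adds further surface loss.

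Coating opens another exit, because the dye can accept energy from ytterbium or erbium and, depending on its spectrum, absorb green photons. With similar loading, it should not preferentially rescue the 20% sample.

We should expect the 2% particles to be clearly brighter in green, both bare and coated, with the 20% particles showing a higher red-to-green ratio. Coating should dim both, though not necessarily by the same factor.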